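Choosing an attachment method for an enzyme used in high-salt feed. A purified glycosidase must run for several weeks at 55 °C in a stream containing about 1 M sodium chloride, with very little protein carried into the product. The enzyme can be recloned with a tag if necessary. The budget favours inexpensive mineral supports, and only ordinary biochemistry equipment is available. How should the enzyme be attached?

I would attach it covalently to aminated porous silica with glutaraldehyde. This is cheap and needs no recloning, whereas 1 M salt weakens ionic adsorption and even tagged enzymes can leach over weeks.

1. Choose silica with pores of about 30 to 100 nm, since ordinary 6 nm chromatography silica excludes most glycosidases.
2. Treat it with 2 to 5% aminopropyltriethoxysilane in 95% ethanol for two hours, rinse, and cure at 110 °C for an hour.
3. Activate with 2% glutaraldehyde in 50 mM phosphate, pH 7, for an hour in a fume hood, then wash thoroughly.
4. Add 5 to 10 mg of enzyme per gram in phosphate, avoiding Tris, and rotate overnight at 4 °C. Assay the supernatant and solid to check binding and retained activity.
5. Reduce with 20 to 50 mM sodium cyanoborohydride for two hours to stabilise the links. Use the hood and keep it and its waste away from acid, which releases hydrogen cyanide.
6. Block with 0.1 M ethanolamine at pH 8, then wash with 1 M salt at 55 °C until no more enzyme emerges.

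Before scaling up, run a small column on real feed for a week. Incubate a filtered effluent sample with fresh substrate, because continued conversion reveals leakage more sensitively than Bradford. Hold free enzyme under the same conditions too, as a very unstable one is better replaced with a thermophilic homologue.

If coupling kills activity, try epoxy silica, or include a competitive inhibitor to protect the active site. If a multimeric enzyme sheds subunits, crosslink it after loading with 0.1% glutaraldehyde. Above about pH 8, hot silica slowly dissolves, so epoxy methacrylate resin is worth the extra cost. A silica-binding tag is mainly worthwhile if both chemistries inactivate the enzyme, and it would need to pass the same leakage test.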